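In detergent purification of the SAM complex, the mitochondrial β-barrel assembly machinery, from the fungus Thermothelomyces thermophilus, adding 200 mM arginine early shifts artificial dimers toward single complexes. This holds for extraction in either of the detergents LMNG or GDN, followed by purification in GDN. With ordinary buffers, you risk solving the structure of an artificial pair.

Arginine possibly weakens contacts between complexes directly, although a change in ionic strength or pH could also explain the effect.

For this complex, include arginine from extraction through affinity elution. Expect enrichment, and measure how much dimer remains. This recipe, run at 4 °C, yields Strep-tagged single complexes suitable for cryo-electron microscopy. Check pH after adding arginine.

1. Solubilize membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Use 2% LMNG for 1.5 hours or 2% GDN for 17.5 hours.
2. Capture the clarified extract on Strep-Tactin resin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
3. Elute in wash buffer plus 2.5 mM desthiobiotin.
4. Run size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Arginine can be omitted here. Concentrate to about 5–6 mg/mL.

The benefit isn't established for other species, other detergents, the Sam50 subunit alone, or relatives such as BamA and Toc75. For these, first run your usual concentrated preparation on blue-native PAGE, a gel that separates intact complexes by size. If it shows mostly intact single copies, change nothing. Ordinary buffers are also right for work in intact membranes or with denaturing readouts.

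If unwanted dimers appear, split one membrane batch and purify with no additive, 200 mM arginine or 200 mM extra NaCl, all at matched pH. Compare them on the same gel. If only arginine helps, use it. If salt helps equally, use either. If neither helps, try other detergents or nanodiscs. You can also seek additives that delay aggregation during heating from 20 to 95 °C at 1 °C per minute, alongside buffer and water controls. This screen picks out arginine, at 500 mM, for T. thermophilus SAM. Whether it generally predicts fewer dimers isn't established, so test hits in a purification.

Finally, check the concentrated sample for every subunit by SDS-PAGE and for dimers by blue-native PAGE. If dimers return after size exclusion, try keeping the additive throughout. If intact single complexes dominate, proceed to imaging.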